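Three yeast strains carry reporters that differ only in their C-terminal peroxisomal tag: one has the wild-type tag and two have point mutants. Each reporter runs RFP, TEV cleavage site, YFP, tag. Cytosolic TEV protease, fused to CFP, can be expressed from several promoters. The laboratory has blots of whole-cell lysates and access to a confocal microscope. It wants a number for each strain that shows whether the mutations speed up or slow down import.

Each new reporter faces two competing events. In a simple model, it is imported with rate constant k or cut in the cytosol with rate constant c. The fraction imported first is f = k/(k + c), so at fixed c, a larger f means faster import.

A blot measures f only if imported molecules stay intact. If a share s of them escapes later cutting, the intact fraction is about sf. Peroxisomes admit folded proteins with bound partners, so protease probably enters on its substrate, although this is inferred rather than demonstrated. When s is small, all three strains look mostly cleaved, however carefully they are lysed.

Location does not depend on s. RFP severed outside has no tag and remains there, while RFP severed inside remains inside. Thus f is the peroxisomal share of all RFP.

Amount equals concentration times volume, and brightness approximates concentration. Let P and C be mean peroxisomal and cytosolic RFP brightness, and let v be the peroxisomal share of cell volume. The amounts are proportional to Pv and C(1 − v). Setting B = P/C gives:

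f = Bv/(Bv + 1 − v).

With v ≈ 0.0085, B must reach about 117 before half the RFP is inside.

To obtain B, dilute overnight cultures 50-fold into synthetic glucose medium and shake for six hours at 30 °C. Image live cells confocally with a 100× objective, keeping settings identical and pixels unsaturated. Find peroxisomes through YFP, which retains the tag, and subtract background before measuring P and C.

To fix c, try the promoters, confirm matched CFP, and compare at one level that leaves RFP measurable in both compartments. Verify that RFP is punctate without protease and diffuse without a tag or receptor.

Diffraction and treating the remaining cell as cytosol make f approximate, but a shared v preserves the ranking. If peroxisome abundance changes, recalculate v as mean peroxisome volume times number per unit cell volume.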